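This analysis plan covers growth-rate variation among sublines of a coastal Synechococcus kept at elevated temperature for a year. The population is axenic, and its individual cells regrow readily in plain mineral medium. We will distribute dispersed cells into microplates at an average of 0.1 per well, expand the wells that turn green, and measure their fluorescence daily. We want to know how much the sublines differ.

Liquid dilution falls short when cyanobacteria depend on the bacteria being removed. Such cultures call for drying dilute spots on a filter over helper-seeded agar. This population has no accompanying bacteria and grows from lone cells, so we will use ordinary limiting dilution.

At λ = 0.1, we expect growth in 1 − exp(−λ), or about 10%, of wells, with about 95% of those founded by one cell. After routine purity checks, we will estimate growth rates from log fluorescence slopes during exponential growth and compare variation between sublines with variation between replicates.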